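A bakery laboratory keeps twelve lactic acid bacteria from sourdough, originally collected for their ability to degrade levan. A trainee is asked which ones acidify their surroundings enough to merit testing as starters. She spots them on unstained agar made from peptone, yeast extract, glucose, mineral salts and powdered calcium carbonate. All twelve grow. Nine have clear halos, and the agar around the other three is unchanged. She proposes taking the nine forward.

Could scoring only clear halos mislead her here?

That rule can mislead when agar contains high-molecular-weight levan. Partial cutting by an endo-levanase can make such agar cloudier, so turbid zones also count as candidates and need confirmation by chromatography. Her strains can degrade levan, but her plates contain none. Their sugar is glucose, and their opacity comes from calcium carbonate particles, which dissolve in acid. There are no levan fragments to cloud the medium, so the usual reading is right: a clear halo indicates acid production.

How should she carry out and score the screen?

She should follow the ordinary chalk plate routine.

1. She keeps the carbonate suspended while pouring and makes the plates equally deep, because uneven chalk changes how much acid is needed for clearing.
2. She adjusts the cultures to similar densities and spots equal volumes, well apart, on replicate plates.
3. She includes a known acid producer and a drop of sterile medium as controls.
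4. She incubates all plates for the same time under conditions that suit the strains.
5. She checks that the known producer has cleared the agar and that the sterile medium has not.
6. She measures each clear zone and each patch of growth against a dark background. Halo width is the zone diameter minus the growth diameter, divided by two.

If her existing plates meet these conditions, she can score them as they are. She has no reason to search plugs for fructo-oligosaccharides.

What can she conclude, and what comes next?

The nine isolates released enough acid to dissolve the surrounding chalk, and she should take them forward as proposed. The other three showed no detectable clearing under these conditions, although they may make smaller amounts of acid. Halo width is only a rough guide because it also depends on growth and diffusion. She should choose the final starters by following pH and titratable acidity in flour and water.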